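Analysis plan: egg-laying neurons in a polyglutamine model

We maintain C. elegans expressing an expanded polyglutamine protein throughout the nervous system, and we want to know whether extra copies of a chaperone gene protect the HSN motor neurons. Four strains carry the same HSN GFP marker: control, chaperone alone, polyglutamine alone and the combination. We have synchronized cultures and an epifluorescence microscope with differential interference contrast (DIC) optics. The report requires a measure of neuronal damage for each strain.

Our candidate measure is the route of the axon between soma and vulval muscles. Cell counts miss surviving but misshapen neurons, and a modifier can alter soma size or brightness without affecting function.

All imaging groups will receive FUdR from mid-to-late L4, because internal larvae may distort the neuron. We will image 80–100 animals per strain on adult day 3 and score them blind.

An axon running directly ventrally, or anteriorly with one ventral right-angle turn, will count as normal. Extra right-angle turns, atypical 45° stretches and anterior hooks will count as abnormal, even in unbroken axons. We will compare abnormal fractions by chi-squared test. Blebbing, beading and absence will be tallied separately, with missing somas checked by DIC.

Support for this scoring comes from one laboratory's APOE4 work, so both readouts need fresh validation here. We will accept each only if it ranks strains much as internal hatching does in unsterilized siblings, with chaperone alone near control. L4 and day 1 images, together with soma positions, will show whether any bends are developmental.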